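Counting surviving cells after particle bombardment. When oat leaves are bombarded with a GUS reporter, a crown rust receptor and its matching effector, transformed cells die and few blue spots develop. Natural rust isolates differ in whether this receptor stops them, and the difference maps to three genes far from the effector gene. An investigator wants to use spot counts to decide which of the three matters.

The first bombardments should deliver each candidate allele both with the receptor alone and with receptor plus effector. An effector common to all isolates leaves no mapping signal, so the mapped gene may suppress the response to it. Simple pairs reveal recognition but give a suppressor nothing to act on.

Keep effector dose and total DNA constant, and compare counts with receptor-plus-effector shots from the same leaf batch. Suppression is indicated when the infecting isolate's allele restores some spots, the stopped isolate's allele does not, and neither changes counts in shots lacking effector or receptor.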